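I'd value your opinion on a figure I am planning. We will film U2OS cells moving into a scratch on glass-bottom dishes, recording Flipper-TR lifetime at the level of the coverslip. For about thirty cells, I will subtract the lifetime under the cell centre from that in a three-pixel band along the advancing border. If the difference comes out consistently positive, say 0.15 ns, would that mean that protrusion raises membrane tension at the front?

That number alone would not show it, because a retracting edge can give a positive difference too. U2OS cells on glass have a high-lifetime rim 1–2 µm wide at either kind of edge, and your band would sit in it. In micropatterned HeLa, the rim even survives actin arrest.

Build the figure around profiles instead. Take frames 10 min apart to avoid phototoxic actin arrest, and sort edges moving faster than 0.2 µm/min into protruding and retracting. Include isolated cells if the scratch offers too few retracting edges. Plot lifetime at least 10 µm inward from each type, then repeat after 30 min in 1 µM latrunculin A, using cells that remain spread.

Fit slopes with the outer 2 µm omitted, although this also removes any true signal there. At protrusions, expect a roughly linear fall over about 10 µm. If the drug abolishes it, it depends on actin, whereas a shared narrow peak that persists is no evidence of protrusive tension.

Make the slope beyond the rim your main result, and label it as lifetime until you have a tension calibration.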